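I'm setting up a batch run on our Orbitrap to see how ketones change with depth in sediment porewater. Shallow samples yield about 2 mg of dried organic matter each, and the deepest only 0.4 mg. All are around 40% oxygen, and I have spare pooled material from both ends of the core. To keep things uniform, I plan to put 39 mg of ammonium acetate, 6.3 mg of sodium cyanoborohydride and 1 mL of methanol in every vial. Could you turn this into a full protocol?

Scale the reagents to each sample. Your fixed recipe supplies about 10/2 equivalents of ammonium/hydride per oxygen at the top of the core and 50/10 at the bottom. Amine labeling can fall by about half over that range, which could create a false decline with depth. Nitrogen incorporation itself appears to suffer, so the choice of analyzer is no remedy. The evidence is slim, the cause is unknown, and the two reagents' roles have not been separated, so test your pools first.

1. Calculate mmol of oxygen as sample mg × 0.40 / 16. At 10/2, a 0.4 mg sample needs 7.7 mg of acetate and 1.3 mg of cyanoborohydride.
2. Divide both pools into replicates at 2/0.4, 10/2 and 50/10, plus reagent-free controls.
3. Dissolve at 2 mg per mL in anhydrous methanol under argon, without molecular sieves. Add the acetate, wait 30 minutes, and add the hydride.
4. Stir at room temperature for 48 hours. A week gives greater conversion but lower carbon recovery and only modestly more detections. Use one duration throughout.
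5. Evaporate, then redissolve at pH 2 inside a fume hood, because hydrogen cyanide can be released. Carry out solid-phase extraction.
6. Measure extracted nitrogen and acquire negative-mode spectra, confirming that your resolution separates the nitrogen-containing formulas. Select the dose where their signal and the extracted nitrogen are both greatest, extending the series if that is at either end. New formulas should overwhelmingly contain nitrogen.
7. Process the core at the selected equivalents, with matching controls.
8. Find shifts of 1.0316 Da per ketone, up to three. Accept those whose product-to-precursor ratio exceeds the control's times a threshold. Start near 1.5 and increase it until comparisons between controls give less than 1% of the treated-versus-control count.

Present the profile as approximate minimum abundances, since leftover precursors mix unreacted ketones with ketone-free isomers. Call it ketone-specific only if aldehydes are scarce.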